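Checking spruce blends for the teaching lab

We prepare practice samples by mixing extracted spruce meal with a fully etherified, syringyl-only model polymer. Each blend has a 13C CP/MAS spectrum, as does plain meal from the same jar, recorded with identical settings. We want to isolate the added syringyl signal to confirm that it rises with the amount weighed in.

1. Scale the plain spruce spectrum to each blend at 148 ppm and subtract it. With hardwoods, this can roughly halve syringyl/guaiacyl ratios, probably because softwood's 153 ppm shoulder is unmatched by hardwood guaiacyl, although labs' findings differ. Here all the guaiacyl comes from the reference meal itself, so the shoulder cancels correctly.
2. Integrate the remainder near 153 ppm, which is the added syringyl signal. Divide by the subtracted guaiacyl area to compare blends.
3. Check that the cellulose signals also vanish, because that confirms your scaling.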